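How much can be lost before a measurement notices? In Yersinia, a reporter gene that dims when protein secretion is blocked can stay bright with secretion nearly halved. The feedback controlling it probably engages only after most secretion has gone.

Reactions inside ion channels can be similarly uninformative. With plentiful reagent, modification of a pore cysteine approaches a top speed, probably set by how often the site is uncovered, and considerable dilution barely slows it. Both measurements are taken on the flat part of a curve.

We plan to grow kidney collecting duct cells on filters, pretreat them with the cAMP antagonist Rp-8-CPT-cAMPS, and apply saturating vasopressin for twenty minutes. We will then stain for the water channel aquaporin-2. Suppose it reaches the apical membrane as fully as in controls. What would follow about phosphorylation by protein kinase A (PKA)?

This too may be a flat region, since an overwhelming stimulus can leave enough activity to finish a task despite inhibition. PKA activity corresponds to secretion or reagent supply, and channel delivery to brightness or speed. Calling phosphorylation unaffected, or PKA dispensable, could overlook a large loss.

Little would follow, because reserve differs between readouts within one cell. In vascular muscle, antagonist sufficient to abolish analog-evoked phosphorylation partly reduces receptor-evoked phosphorylation with maximal function preserved, probably by one saturated kinase pool. Suspect this in kidney cells, and check by blotting PKA substrates after vasopressin or a matched dose of 8-Br-cAMP, with and without 1 mM antagonist. Score delivery across a full vasopressin series too. If the pattern holds, vasopressin's bands should weaken while the delivery curve moves rightward to the same maximum.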